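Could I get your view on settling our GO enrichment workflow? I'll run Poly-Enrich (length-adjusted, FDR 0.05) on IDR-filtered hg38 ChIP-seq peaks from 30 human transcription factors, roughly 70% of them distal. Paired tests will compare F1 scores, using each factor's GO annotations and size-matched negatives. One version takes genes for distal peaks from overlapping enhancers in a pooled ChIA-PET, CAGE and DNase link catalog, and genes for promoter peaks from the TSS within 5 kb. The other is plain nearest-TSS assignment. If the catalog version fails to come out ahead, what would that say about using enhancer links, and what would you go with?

Both versions start with the same IDR-filtered peaks, so peak quality cannot favour either. The roughly 30% near promoters will mostly reach the same genes under both rules. The distal 70% fare differently. Nearest-TSS assignment gives every one a gene, whereas the catalog version does so only when the peak overlaps a linked enhancer. As described, a distal peak outside the catalog gets no gene and silently leaves the analysis. Pooling three assays broadens coverage, but does not ensure that it includes the sites these factors occupy in these cells.

The surviving peaks become counts per gene, then enriched terms, then F1 scores. Discarding informative peaks can reduce power and recall even if every retained link is correct. Discarding noisy ones could instead improve the score without the links being any better. Poly-Enrich's length adjustment handles the tendency of large loci to collect peaks, but cannot restore missing ones. Size-matched negatives deal with term size, and pairing deals with differences between factors, yet neither separates which peaks were kept from where they were sent. Incomplete GO annotations limit both versions and may blur a small advantage.

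A tie or loss would therefore say little about enhancer links themselves. It could reflect wrong targets, perhaps from pooling cell types, or good targets whose benefit was cancelled by lost peaks. You can remove that ambiguity by using catalog links wherever they exist and sending all remaining distal peaks to the nearest TSS. Both versions then use every peak, and any difference comes from the assignments the catalog changes.

I would add that fallback to the catalog version before running the paired comparison. If it beats plain nearest-TSS across the 30 factors, adopt it. If it does not, use nearest-TSS for its simplicity, concluding only that this pooled catalog brings no detectable gain on this benchmark.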